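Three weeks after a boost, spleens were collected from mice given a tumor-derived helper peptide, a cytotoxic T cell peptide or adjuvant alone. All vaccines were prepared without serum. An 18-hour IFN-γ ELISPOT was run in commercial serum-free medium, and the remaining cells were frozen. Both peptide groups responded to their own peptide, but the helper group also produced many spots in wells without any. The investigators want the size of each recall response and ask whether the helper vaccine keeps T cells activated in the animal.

Most people would subtract the blanks and attribute the helper group's excess to activation in vivo, since the other groups shared its medium. To see why that can fail, consider which cells make spots.

Let A be cells that secrete without further stimulation. Among the rest, let M respond only to the medium, P only to peptide, and D to either. Approximately, the counts are:

No-peptide spots = A + M + D

Matching-peptide spots = A + M + D + P

The blank therefore does not isolate A, and subtraction yields P although the recall response is P + D. Serum-free media can contain albumin and other proteins, and M and D depend on what each immunogen primed. They can be large in just one group, or a few of its mice, even with a serum-free vaccine.

Removing the medium's stimulus should leave A in the blank and restore P + D as the difference. The procedure follows from this.

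1. Make base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. Leave out serum, albumin and serum substitutes.
2. Thaw cells from every group and split each animal's sample between RPMI and the original medium, so freezing affects both equally. Resuspend cells, dilute peptides and fill wells with the assigned medium.
3. Plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide at 20 µg/mL. Repeat the 18-hour incubation. Anything beyond 24 hours needs separate validation.
4. For each mouse and medium, record background and matching-peptide minus no-peptide spots.

If background recurs in commercial medium but collapses in RPMI while recall survives, report it as medium-dependent and use RPMI throughout. If recall also collapses, examine viability and a positive control. If background persists in both, activation in vivo is more plausible but unproven.

The supporting evidence is narrow. Cross-reactivity is only suspected, no ingredient has been identified, and no general correction factor exists. Until the comparison is done, draw no conclusion about the cells' state at harvest.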